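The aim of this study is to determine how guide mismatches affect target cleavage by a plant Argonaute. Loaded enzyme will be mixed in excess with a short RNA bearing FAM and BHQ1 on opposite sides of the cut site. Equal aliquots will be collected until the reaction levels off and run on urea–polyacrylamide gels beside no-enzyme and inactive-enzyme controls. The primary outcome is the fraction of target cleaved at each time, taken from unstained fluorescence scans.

We will estimate the brightness of product relative to intact target, f, from the gels themselves. We will not derive it from FRET distances or solution readings, since either could greatly understate cleavage. Most BHQ1 quenching can vanish in a denaturing gel, where intact probe may exceed half the product's brightness. Chemical change to the quencher is only the probable explanation, and our analysis does not depend on it.

Provided the matched-guide reaction is first order, its background-subtracted product and substrate intensities will be fitted jointly with a shared k:

P(t) = Pmax × (1 − exp(−kt))

S(t) = C + (S0 − C) × exp(−kt)

S0 is the initial substrate signal, and C is its plateau. We will calculate f = Pmax/(S0 − C), the signal gained divided by the signal lost. The outcome for every guide will be P/(P + f × S), because raw band fractions ignore residual quenching and run high.

We will accept f if P + f × S stays level over time. Upward drift will indicate an underestimate of f, while downward drift will indicate an overestimate or sample loss.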